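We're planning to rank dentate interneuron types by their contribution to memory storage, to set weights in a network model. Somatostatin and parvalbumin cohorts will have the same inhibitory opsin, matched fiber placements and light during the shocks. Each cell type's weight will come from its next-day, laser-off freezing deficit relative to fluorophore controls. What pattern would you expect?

Each weight will come from training under a perturbation and testing free of it. A deficit measured that way can combine lost storage with memory that now needs the perturbation for its retrieval, and the proportions needn't match between treatments.

Somatostatin silencing probably favors a set of disinhibited principal cells, and although natural recall can stay intact, any deficit might mean that natural cues reach those cells poorly. I can't predict your ranking, but that cohort's storage weight could be inflated.

Its low freezing wouldn't prove that formation failed, because renewed somatostatin silencing can evoke the fear, even somewhere new. Novel-context reinstatement doesn't appear to extend to dentate parvalbumin cells, and labs disagree more generally, so check each cohort separately.

At about 24 hours, give shock-free sessions of two minutes off, three on and two off, using the training illumination. Test in both novel and training contexts, since some manipulations may need the original surroundings. Counterbalance context order and do the laser-off test last. Wherever freezing rises reversibly beyond that of fluorophore controls and opsin mice shocked without light, don't enter the laser-off deficit in your model as lost storage.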